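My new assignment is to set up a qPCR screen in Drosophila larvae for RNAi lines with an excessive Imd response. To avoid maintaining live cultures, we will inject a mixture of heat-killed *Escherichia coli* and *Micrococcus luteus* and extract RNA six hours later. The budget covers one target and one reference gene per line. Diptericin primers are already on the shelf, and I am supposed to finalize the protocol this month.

Before screening anything, I must show that my target can exceed challenged wild-type levels in larvae lacking a known negative regulator. I will pilot Diptericins, *Attacin D* and *Defensin* in *pirk* and *pickle* mutants, include unchallenged larvae of each genotype, and calculate 2^(−ΔΔCt) relative to injected wild type.

Good induction is not enough. In adults six hours into a heavy *Providencia rettgeri* infection, Diptericins can overlook either loss, while *AttD* exposes both. Yet I cannot simply adopt *AttD*, because pathway dependence follows the stimulus. With our dead mixture, adult *AttD* draws on Toll as well as Imd, which can mask the loss of Pickle, a repressor of Relish-only transcription.

I will therefore add *Relish* and *spätzle* mutants and favor a transcript whose induction vanishes in the former but survives in the latter. If nothing rises in my derepressed controls, I will dilute the mixture or try other transcripts. The evidence is narrow and labs disagree, so my larval pilot decides. Hits will need confirmation by rescue.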